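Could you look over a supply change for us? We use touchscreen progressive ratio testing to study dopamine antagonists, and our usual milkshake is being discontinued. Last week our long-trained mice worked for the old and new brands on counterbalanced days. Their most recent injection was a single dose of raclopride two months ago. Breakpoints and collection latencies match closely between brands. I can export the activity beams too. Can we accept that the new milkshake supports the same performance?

An ordinary paired comparison will settle this. Matching task scores can hide reduced spontaneous movement while a dopamine antagonist is acting, because practised, cued responses may be spared. Raclopride is short-acting, though, and a dose given two months ago has long since cleared, so that concern does not apply.

Decide what change in breakpoint you could tolerate. Calculate new minus old for each mouse, and check that the confidence interval for the mean lies within that margin. Repeat for latency. If both pass, switch brands. This decision needs no beam export.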